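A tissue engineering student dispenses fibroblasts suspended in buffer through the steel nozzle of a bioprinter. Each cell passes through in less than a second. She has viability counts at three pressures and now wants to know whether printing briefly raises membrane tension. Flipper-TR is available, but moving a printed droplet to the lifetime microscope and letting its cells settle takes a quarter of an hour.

Why might live imaging miss the effect?

The membranes may relax before the cells settle.

What should she do instead?

She should stain living cells, then print directly into paraformaldehyde, at 4% final for 15 minutes. Stretched cells can retain their longer lifetime through fixation, allowing a relative comparison with identically fixed, unprinted cells.

How can she tell whether it worked?

Evidence across cell types is lacking, so she should fix osmotically swollen and isotonic fibroblasts the same way. Unless the swollen ones read higher, finding no printing effect is uninterpretable.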